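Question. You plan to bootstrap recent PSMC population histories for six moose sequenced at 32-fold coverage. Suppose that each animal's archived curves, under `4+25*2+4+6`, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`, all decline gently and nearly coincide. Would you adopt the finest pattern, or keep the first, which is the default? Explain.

Model answer. Either choice presets the model's structure, which can distort whatever is fitted within it. Presetting how many spots in a picture attract people's memories of a dot, for example, can misplace those spots. In PSMC, unsuitable intervals probably explain false recent peaks, which splitting the first interval can either remove or create, depending on the genome.

That fault would show as one interval standing far above its neighbours under at least one pattern. Here the unsplit and both split patterns give the same gentle decline in every moose, so there is no spike to minimize, and relaxing the structure changes essentially nothing. I would keep the default for all six, state the pattern, and bootstrap as usual.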